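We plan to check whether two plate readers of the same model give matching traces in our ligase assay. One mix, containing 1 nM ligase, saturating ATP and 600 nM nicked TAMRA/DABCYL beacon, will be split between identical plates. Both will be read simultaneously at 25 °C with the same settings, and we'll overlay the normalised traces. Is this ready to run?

**Best answer**

That's a lot of reporter, and reporters can respond less when packed together. One luminescent calcium sensor, for example, clumps and dims in neurons that make too much. Your kind of beacon can lag above about 300 nM, understating ligation rates, and it may well do so here.

To mislead you, though, the lag would have to differ between the samples, or be interpreted as enzyme kinetics. Both instruments will be watching the same mixture at the same age, so any delay appears in both traces. It can't make matching readers disagree, and you aren't extracting Km or kcat. Run it at 600 nM and overlay the traces as planned.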